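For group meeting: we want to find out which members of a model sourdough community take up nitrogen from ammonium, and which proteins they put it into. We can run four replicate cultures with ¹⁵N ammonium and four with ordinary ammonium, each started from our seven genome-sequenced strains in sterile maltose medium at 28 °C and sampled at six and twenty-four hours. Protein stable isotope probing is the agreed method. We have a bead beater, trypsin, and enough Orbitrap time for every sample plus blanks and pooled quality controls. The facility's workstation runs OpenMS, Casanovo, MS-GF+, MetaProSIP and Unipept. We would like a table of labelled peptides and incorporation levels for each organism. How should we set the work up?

We have genomes for all seven strains, so our search space is only a few tens of thousands of proteins. MS-GF+ should handle that comfortably, leaving little for de novo sequencing with Casanovo to add. Related strains will share peptides, but our own sequences tell us which are unique more directly than Unipept's public database can.

The harder question is whether we can identify a peptide once it is labelled. A typical tryptic peptide has about eighteen nitrogens. At 10% ¹⁵N, only about 15% of its molecules remain free of the label, and at 50% the envelope moves by around 9 Da. An ordinary search will miss most such spectra. MetaProSIP can work outward from a surviving light peak, but five doublings leave just 3% of the original protein. By twenty-four hours, our strongest assimilators could therefore vanish from the table while weak ones remain. We don't know the growth rates, but this seems the likeliest way to get the answer backwards.

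Our ordinary-ammonium cultures offer a way round it, because ¹⁵N barely changes growth or retention time. They also establish the natural 0.37% baseline and show how often overlapping peaks mimic labelling. Amino acids in the medium would dilute the label, which lowers the measured incorporation without invalidating it. Cross-feeding does limit interpretation, since a labelled bacterium may have eaten amino acids made by a neighbour. The six-hour sample will help there, though it cannot prove direct uptake.

We will digest all sixteen samples and run them interleaved on one gradient, with the blanks and pools. We will search the unlabelled runs with MS-GF+ against our seven proteomes plus contaminants at 1% FDR, then align retention times in OpenMS and transfer those identifications to the time-matched labelled runs, so MetaProSIP can extract envelopes even where the light peak is gone. Our table will use strain-unique peptides and give protein, time, ¹⁵N abundance and labelled fraction across replicates, described as ammonium-derived nitrogen.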